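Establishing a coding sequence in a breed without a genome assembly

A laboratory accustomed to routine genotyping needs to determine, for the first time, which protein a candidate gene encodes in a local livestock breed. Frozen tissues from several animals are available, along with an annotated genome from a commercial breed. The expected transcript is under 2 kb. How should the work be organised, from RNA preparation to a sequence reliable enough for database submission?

The most direct route is to amplify the whole coding region by RT-PCR and Sanger sequence the product, using the commercial genome for primer design. Choose a tissue that expresses the gene, from at least three unrelated animals.

Homogenise 30 to 50 mg without letting it thaw first, extract with TRIzol or a column kit, treat with DNase and check integrity. Reverse transcribe about 1 µg with oligo(dT), adding random hexamers if the RNA is partly degraded. Include water and no-reverse-transcriptase controls.

Place primers in the two UTRs, avoiding known variants and checking for paralogues, pseudogenes and extra first exons. Amplify each animal separately with two non-overlapping forward primers, one near the start codon and one farther upstream. This is a cheap precaution, since one primer can favour one of two transcripts with different 5′ UTRs and still give a clean trace. Run 30 to 35 cycles with a proofreading polymerase, then sequence both strands with internal primers every 500 to 600 bases. If amplification fails, try overlapping fragments, followed by RACE if an end differs from the reference.

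Clean traces that agree between primers need no cloning. If they disagree, sequence the genomic locus, including the upstream region, to assign each form to a copy or allele. Multiple bands, traces that become mixed after an indel, or several heterozygous sites call for sequencing about twelve clones per primer, or nanopore amplicon sequencing, to separate isoforms and alleles. Confirm every difference from the reference in an independent PCR, ideally from genomic DNA, which suits the existing genotyping workflow.

Finally, translate the sequence and compare it with the reference protein. Submit each resolved allele to GenBank with its breed, tissue and coding coordinates, trimming off the primer sequences because they do not come from the animal.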